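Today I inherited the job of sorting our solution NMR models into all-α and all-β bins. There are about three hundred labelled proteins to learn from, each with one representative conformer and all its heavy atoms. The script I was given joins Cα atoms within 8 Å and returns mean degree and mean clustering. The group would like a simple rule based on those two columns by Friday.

Before fitting anything, I need to question that 8 Å. It lets both helices and sheets form triangles, so I expect overlap. I could easily blame the averages for ignoring sequence separation and lose the week inventing features.

Around 5.5 Å, helical turns should keep their triangles while sheets lose most of theirs. Shorter isn't always better, though, because at 5.0 Å I'd have little except backbone.

I'll therefore rerun from 5.0 to 8.5 Å, using tenths between 5 and 6 Å and leaving chain neighbours connected. Each setting gets a logistic regression on the same two columns. I'll settle the distance on training families, score both classes on untouched ones, and note how wide the usable band is.

My worry is that this window is established for sharp crystal structures, and NMR coordinate uncertainty might smear it. Repeating with other conformers will show me. If it's fragile, I'll try linking only chain neighbours, hydrogen bonds, hydrophobic contacts, salt bridges and disulfides, which should tolerate a broader range of distances.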